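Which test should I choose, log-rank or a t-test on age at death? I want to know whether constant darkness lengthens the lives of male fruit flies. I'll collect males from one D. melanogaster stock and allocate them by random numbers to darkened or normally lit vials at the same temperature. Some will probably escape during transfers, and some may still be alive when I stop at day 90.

Choose the log-rank test, which handles escapees and survivors as censored observations. A t-test on recorded deaths would discard your longest-lived flies.

When groups come from separately kept stocks, an undetected infection in the controls can make the others seem long-lived. Randomizing males from a single stock avoids that confound, although a shared infection could affect how large the response is.

Record each death or censoring date, plot Kaplan–Meier curves, and check that no single vial drives the difference. Then go ahead with the log-rank comparison.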